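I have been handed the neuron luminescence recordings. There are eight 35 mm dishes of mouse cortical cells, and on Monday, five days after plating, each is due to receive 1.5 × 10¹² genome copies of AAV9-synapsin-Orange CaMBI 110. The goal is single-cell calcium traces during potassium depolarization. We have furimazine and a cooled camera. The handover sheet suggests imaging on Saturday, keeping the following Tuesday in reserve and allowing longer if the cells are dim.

A neuron can fluoresce well with this sensor and still be useless. Excess Orange CaMBI 110 collects in puncta, and those cells make little bioluminescence and show no response. All three suggestions therefore err late. Saturday is day 5, when aggregation may already be extensive, Tuesday is day 8, and waiting risks more cells.

I will book Friday, day 4. For my reserve, I will transduce half the dishes a day later and keep Saturday for them.

The exact day is not firmly established, so I will tally puncta at high magnification from Thursday. I can start once the fluorescence is smooth and a sister dish brightens with potassium. Faint, smooth cells may get one more day, whereas spotted ones mean a new culture imaged earlier or given less virus.

I will get my signal from 100 µM furimazine, a high-aperture 40× objective, no emission filter, 2×2 binning and 2-second exposures, stimulating with 30 mM final potassium. Before opening the traces, I must mark punctate cells for exclusion and write down their share.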